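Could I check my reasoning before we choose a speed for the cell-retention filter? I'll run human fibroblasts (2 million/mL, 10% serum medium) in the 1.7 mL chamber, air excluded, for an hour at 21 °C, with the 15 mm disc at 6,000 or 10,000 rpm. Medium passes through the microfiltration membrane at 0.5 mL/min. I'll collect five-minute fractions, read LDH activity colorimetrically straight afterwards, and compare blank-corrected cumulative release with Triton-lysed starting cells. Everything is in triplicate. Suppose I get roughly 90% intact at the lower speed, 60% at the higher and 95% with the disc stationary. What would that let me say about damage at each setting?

You could say that 6,000 rpm causes little membrane damage over an hour, about 5 percentage points above the stationary control, while 10,000 rpm causes substantial damage, about 35 points above it. Of the two, I'd choose 6,000 rpm.

Your figures correspond to release of 5%, 10% and 40% of the cells' total LDH. The stationary run accounts for handling, pumping and filtration, so the excess is what spinning the disc adds.

I did wonder whether the released LDH could lose activity during the run and make the cells look healthier than they are. But 1.7 mL at 0.5 mL/min gives a mean residence time of only 3.4 minutes, so the enzyme soon leaves the chamber, and excluding air removes the bubble surfaces that tend to denature stirred proteins. After that, it sits in serum-containing medium at room temperature, where it keeps well for hours, and you're reading it promptly. For the true damage at 6,000 rpm to be even 20%, half the activity would have to vanish, which isn't realistic under these conditions.

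So I'd report roughly 90% and 60% intact by LDH release, alongside the 95% control. The spread of your triplicates will tell you whether the small excess at 6,000 rpm is distinguishable from background, but the choice is the same either way, because the higher speed costs you about a third of the cells in an hour.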